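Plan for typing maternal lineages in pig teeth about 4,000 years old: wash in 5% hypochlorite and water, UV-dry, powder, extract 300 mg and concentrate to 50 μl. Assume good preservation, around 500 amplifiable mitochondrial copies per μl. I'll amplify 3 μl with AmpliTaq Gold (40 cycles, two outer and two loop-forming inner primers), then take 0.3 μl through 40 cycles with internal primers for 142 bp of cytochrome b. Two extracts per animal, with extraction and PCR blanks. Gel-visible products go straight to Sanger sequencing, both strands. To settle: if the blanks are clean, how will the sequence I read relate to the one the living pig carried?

I'll start with how many molecules contribute to the read. Three microlitres at 500 copies per μl gives about 1,500 templates, and direct Sanger sequencing reports the majority base among their descendants. The 0.3 μl transfer comes after extensive amplification, so it creates no meaningful bottleneck.

These templates differ from the living pig's DNA mainly through fragmentation and cytosine deamination, which produces C-to-T and G-to-A changes. Reading both strands of the product won't cancel that, because both inherit the error. However, damage is scattered among molecules. One lesion represents roughly one part in 1,500, and even a site damaged in several percent of templates would barely rise above the trace background. Changing a call would take something approaching half the product, which is plausible with a handful of templates but very unlikely here.

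Copying errors are diluted in the same way. Even a first-cycle mistake affects only a tiny fraction of the pool, and 80 cycles are far fewer than 80 doublings because both reactions plateau. Many individual products may carry an error, but they won't share the same one.

I also wonder whether the blanks fairly represent the teeth. They lack the tooth's surface history and the material that can carry trace contaminants through extraction, so clean blanks don't exclude all foreign pig DNA. Still, it would have to rival 1,500 authentic copies, after bleach and UV treatment, in both extracts. Trace contamination falls far short of that.

I therefore expect clean, matching reads that give the living pig's predominant mitochondrial sequence across the readable region between the internal primers. Damage and polymerase errors should remain in the background. I would trim off the primer sequences and proceed as planned.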